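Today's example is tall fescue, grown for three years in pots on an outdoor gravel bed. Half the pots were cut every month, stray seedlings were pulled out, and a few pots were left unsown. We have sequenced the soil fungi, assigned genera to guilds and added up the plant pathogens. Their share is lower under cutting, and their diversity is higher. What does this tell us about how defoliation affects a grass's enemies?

Before you say "induced defences", ask whose enemies we counted. The label only means that a genus attacks some plant. Old outdoor pots grow moss, weeding leaves it behind, and one moss parasite, such as Eocronartium, can move the whole total.

So split the guild into sequence variants. Divide each variant's treatment difference in mean relative abundance by the guild's difference. For the largest contributors, verify the identification and read up on their hosts. Then refit without the dominant variant and without specialists on other plants, reporting effect sizes both ways. Refit diversity too, because suppressing a dominant taxon raises evenness.

If the effect vanishes, it was that taxon's response, and if its host is moss, we have no clear evidence about pressure on fescue. If known grass pathogens carry it, even just one, defences become worth testing.

What if the variant is missing from unsown pots? That cannot identify its host, since those pots also differ in shade and moisture. Evidence for the moss explanation is still thin, so score moss cover in every pot and sequence moss and fescue separately.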